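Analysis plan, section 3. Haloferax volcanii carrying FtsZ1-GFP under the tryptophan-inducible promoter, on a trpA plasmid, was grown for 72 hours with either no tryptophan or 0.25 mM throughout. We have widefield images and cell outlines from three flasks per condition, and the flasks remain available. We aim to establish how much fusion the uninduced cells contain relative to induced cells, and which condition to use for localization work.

The primary outcome will be cellular intensity, calculated as mean pixel value minus background and plotted logarithmically beside plasmid-free cells. The share of cells with foci cannot measure amount. The promoter leaks in stationary phase, and a little polymerizing protein probably makes a visible spot, so both conditions may score alike. We nevertheless expect several small spots per uninduced cell and one roughly tenfold brighter focus per induced cell. We will therefore report spot number, size and intensity beside that share, counting rings separately.

Images must share unsaturated settings spanning at least a tenfold range, or be retaken. An additional, labelled panel will show uninduced cells with the display maximum initially at one tenth of the induced maximum above background.

Each culture will be diluted into fresh medium at its original tryptophan level and imaged at 0, 6, 12 and 18 hours. Uninduced spots should clear by about 12 hours. Persistent, bright single foci will be treated as probable aggregates, and induction will be reduced or shortened before localization work. These expectations rest on limited imaging evidence, so our measurements will take precedence.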